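When is a trend merely a change of cast? One lung-function reference, pooled across ancestries, predicts larger volumes in the very old than any of the earlier separate references. The probable reason is that groups with larger lungs dominate its oldest data, so a changing mixture looks like slower ageing.

Brain researchers face something similar in young pigs. The skull remodels and the brain tilts, until labelled cells once visible through an opening lie under bone, and the label appears to have failed. In both cases, successive looks take in different subjects.

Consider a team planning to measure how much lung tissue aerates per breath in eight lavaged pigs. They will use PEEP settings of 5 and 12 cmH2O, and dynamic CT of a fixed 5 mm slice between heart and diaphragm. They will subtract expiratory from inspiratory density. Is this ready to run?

Not quite, because this cast changes too. The slice is the opening, and lung drawn tailwards by inspiration supplies the newcomers. These happen to be denser: density can climb about 3 Hounsfield units per millimetre towards the lung roots. Motion can therefore hide some 5–15 units of the fall, understating aeration.

Since other laboratories get mixed results, the team should check. Three adjacent slices, scanned together during ventilation, give the inspiratory gradient. Aligning expiratory and inspiratory volume scans at each PEEP gives the distance travelled. Their product estimates the hidden fall, though this correction awaits validation. Without those measurements, the team should report a fixed-plane fall that is probably conservative.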